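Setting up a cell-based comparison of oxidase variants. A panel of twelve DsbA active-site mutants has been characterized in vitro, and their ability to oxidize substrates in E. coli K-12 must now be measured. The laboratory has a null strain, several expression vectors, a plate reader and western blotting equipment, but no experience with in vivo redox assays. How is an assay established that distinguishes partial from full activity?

Express the variants at roughly native levels in the dsbA null, rank them by alkaline phosphatase (PhoA) activity, and confirm by thiol labeling of a substrate. Low expression matters most, because excess DsbA lets weak variants look fully active.

1. Clone each variant with its native signal peptide into a low-copy vector with a tunable promoter. Include wild type, empty vector and an inactive mutant lacking both active-site cysteines, plus the parent strain carrying empty vector.
2. Grow in MOPS minimal medium without cysteine or cystine, since cystine supports background oxidation. Induce chromosomal phoA with low phosphate (about 0.1 mM). Check the genotype first, as some laboratory strains lack phoA and need it supplied.
3. Establish the range using controls alone. Titrate inducer and choose a level where wild type restores about 70 to 80% of parental activity, so the assay is not saturated.
4. Harvest into 10 mM iodoacetamide, which stops reduced PhoA from oxidizing and activating during handling. Wash, permeabilize with SDS and chloroform in tubes, and follow hydrolysis of 1 mg/mL p-nitrophenyl phosphate in 1 M Tris pH 8 at 405 nm. Normalize initial rates to OD600.
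5. Test all twelve at that induction level and a higher one, using three independent cultures. Scale empty vector to 0% and wild type to 100%. Partial variants typically fall short at low expression and catch up at high expression. Blot for DsbA so instability isn't mistaken for poor catalysis.
6. Confirm by precipitating cultures with 10% TCA, washing with acetone and labeling with fresh 15 mM AMS in buffered SDS at pH 7.5. Blot for OmpA or beta-lactamase and quantify the oxidized fraction, using a reduced, labeled standard to identify the upper band. In aerated cultures, OmpA can become largely oxidized without DsbA, probably by air oxidation, making weak variants look active. So first grow the wild-type and empty-vector controls in completely filled screw-cap tubes beside an aerated pair, using a fermentable sugar compatible with your promoter. Inoculate thinly and add TCA immediately on opening. Test the panel in whichever condition separates the controls better, bearing in mind that rankings may differ with oxygen.

Motility on 0.3% agar at 30 °C is a cheap alternative if the parent swims, although it saturates readily. For weak variants, reprobe the AMS blot for DsbA itself, since accumulation of the reduced form suggests poor reoxidation by DsbB.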